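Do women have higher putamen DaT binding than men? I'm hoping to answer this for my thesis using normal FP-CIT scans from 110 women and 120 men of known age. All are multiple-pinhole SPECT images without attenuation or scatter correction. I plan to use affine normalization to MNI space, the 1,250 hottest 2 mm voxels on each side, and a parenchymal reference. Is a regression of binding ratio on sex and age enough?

No, because that model would mix sex with head size. Averaging the same number of hottest voxels in everyone gives higher specific binding ratios (SBR) in smaller heads, and women's heads are smaller on average. The trend is around 10% per standard deviation of the registration's volume factor, which is plenty to affect your answer.

Start by measuring binding with a count that depends on that factor.

1. Fit a 12-parameter affine registration to MNI space for every participant.
2. Calculate the volume factor, DET = |det(A[:3,:3])|. The matrix A must run from native to template coordinates in millimeters, with voxel sizes left out. Most values should lie between 0.9 and 2.0, around a center of 1.4. The smaller heads should have the higher values, and if they don't, you probably have the inverse matrix.
3. For the reference, remove the striata, thalamus, brainstem and cerebellum from the brain parenchyma, and take the 75th percentile of what remains.
4. Within a roomy mask of about 57 ml per putamen, average the hottest **round(1,250 × DET^0.6)** voxels. That means 1,250 voxels at a DET of 1.0 and 1,657 at 1.6.
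5. Compute SBR = (mean / reference) − 1, and keep each person's lower side.

Expect the head-size slope to fall by a little more than half, and normal values to drop by about a tenth overall. Any normal limits you quote must be recalculated from the new values.

Next, fit SBR on sex, age and DET. Including DET accounts for the remaining slope and compares women and men at the same head size. True sex differences may contribute to the trend, so correcting it could remove some real variation, and your readers should see the fixed-count result too.

Report the sex coefficient from the scaled-count model, with its confidence interval, as your estimate of the difference at equal age and head size. Put the fixed-count estimate from your original model beside it.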